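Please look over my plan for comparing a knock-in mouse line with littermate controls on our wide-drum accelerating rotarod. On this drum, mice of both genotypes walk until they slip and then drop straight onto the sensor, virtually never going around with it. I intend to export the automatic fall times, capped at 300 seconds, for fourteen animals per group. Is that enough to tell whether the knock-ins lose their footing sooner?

Both groups drop without riding around the drum, so their fall times already mark the end of walking. A separate time for the first passive rotation matters when mice cling through full turns, because a genotype gap can then open after they stop keeping pace. Your animals have essentially no such phase, and the two times would be the same in nearly every trial.

Go ahead with the sensor export. Summarize the trials for each mouse, compare fall latency between genotypes, and report the difference with its confidence interval.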